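How can something badly damaged pass for normal? A mutant bacterial kinase may lose much of its activity and still control a reporter gene perfectly, because a little signalling is enough. You find the defect by timing the purified enzyme's reaction.

A protein weakly bound to membrane rafts survives cold detergent just as a tightly bound one does. You tell them apart at an intermediate temperature, where only the weak grip fails. Each original test sets the bar too low.

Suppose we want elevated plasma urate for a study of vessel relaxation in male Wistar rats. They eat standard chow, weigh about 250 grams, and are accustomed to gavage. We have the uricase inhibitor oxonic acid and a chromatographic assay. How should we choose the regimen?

We need a partial loss to show downstream, and spare capacity can absorb such losses. Uricase is our kinase, urate our reporter, and ordinary chow perhaps our forgiving cold detergent. We could end up studying vessels that never saw extra urate.

In rats, that needs checking, and even mouse results conflict. In ICR mice, one to three days at 1.5 g/kg orally twice daily can leave four-hour urate flat, probably through incomplete inhibition. Adding the precursor inosine gives only about 120 µM. Yet a week at 250 mg/kg daily can raise it in Kunming mice, alongside kidney injury. So take starting doses from matching oral rat work, pilot saline, inhibitor, inosine and both, and sample at one, two, four and eight hours.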